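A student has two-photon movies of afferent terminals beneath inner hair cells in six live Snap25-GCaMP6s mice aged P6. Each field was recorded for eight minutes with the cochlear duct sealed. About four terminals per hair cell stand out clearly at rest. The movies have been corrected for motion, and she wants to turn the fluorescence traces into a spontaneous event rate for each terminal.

Suppose a terminal supplies N photons per frame at rest. A transient of fractional size a adds aN photons, while shot noise is √N. The signal-to-noise ratio is therefore about a√N.

A threshold of twice the noise passes events only when a exceeds roughly 2/√N. If a fraction p passes, a true rate r produces an expected count n = prT in time T. Thus n/T approaches r only when p is high.

When N is small, p collapses. This is the likely reason that neonatal AAV delivery of jGCaMP8f makes these terminals look quiet. Her indicator, however, is transgenic, and her terminals are clear at rest. She already has suitable labelling and can count as usual.

She should calculate ΔF/F0 = (F − F0)/F0, with F0 the baseline fluorescence, and accept peaks above twice the trace's standard deviation that last over 200 ms at half maximum. Each count divided by eight gives transients per minute. These are detected calcium events, which need not capture every burst and are not individual spikes.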